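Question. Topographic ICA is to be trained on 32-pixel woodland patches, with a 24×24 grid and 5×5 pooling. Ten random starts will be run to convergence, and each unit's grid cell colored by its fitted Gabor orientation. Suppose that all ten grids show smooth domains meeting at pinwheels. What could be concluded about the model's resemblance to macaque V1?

Model answer. A lucky initialization is no concern, since ten starts agree.

However, the pattern is drawn in the model's internal coordinates. Such a layout represents outside space only if something ties the two together. Otherwise, well-separated groups can refer to the same place.

Cortex has that tie, in smooth retinotopy. Topographic ICA sorts units by energy correlations and is only locally retinotopic, so distant clusters can cover one image location with orthogonal orientations. Its grid therefore overstates the resemblance, and the same units are typically salt-and-pepper in visual space.

Only order on the grid has been shown. To claim more, build the map in visual space: discard poor Gabor fits and plot each unit at its fitted center, colored by orientation, without smoothing. Divide orientations into four, five and six classes. For each class, compare the binned centers' Kullback–Leibler divergence from a lattice with that of 10,000 equally sized uniform random sets. Typical or low values count against primate-like domains, while high ones need confirming by shuffling orientations among the fixed centers.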